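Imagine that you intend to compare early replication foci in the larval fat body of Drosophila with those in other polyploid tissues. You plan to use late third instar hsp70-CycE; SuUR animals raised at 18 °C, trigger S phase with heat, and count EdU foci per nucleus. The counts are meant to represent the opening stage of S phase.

**1. Which pulse should you try first, and why?**

Begin with 30 minutes at 35 °C. In salivary glands of this genotype, that has every nucleus replicating within 90 minutes, whereas the customary 37 °C spreads entry out and needs about two to three hours. A similar spread in fat body would mix early and later nuclei in your counts.

**2. Can you rely on the same schedule in fat body?**

No. Both the benefit and the timings are established for salivary glands and remain unproven in fat body. Take glands from the same animals to confirm that the pulse worked, and include unshocked larvae of equal age to reveal natural replication.

**3. How should the first experiment run?**

Pulse larvae nearing pupation at 35 °C, rest them at room temperature, and dissect 70 and 90 minutes afterward. Give 4 µM EdU for 7–10 minutes, then fix immediately. Record patterns along with the labeled fraction, since labeling alone cannot show synchrony. Add later samples if entry lags, and count foci at the time when early patterns predominate.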